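Perfusion chambers let people change the medium around antibiotic-treated bacteria while timing how long their membrane bulges last. I've been reading that the flow itself detaches some bulges, which stop swelling and survive, probably accounting for part of the longer lifetimes. More broadly, liquid brought in to treat a specimen can also dislodge it.

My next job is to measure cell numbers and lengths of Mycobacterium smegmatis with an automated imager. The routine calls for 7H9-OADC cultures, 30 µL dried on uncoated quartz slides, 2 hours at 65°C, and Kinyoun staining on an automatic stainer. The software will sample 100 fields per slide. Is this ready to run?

I too have lightly attached objects in a stream, and nothing tells me whether they stay. The stainer is my perfusion chamber, and the rods are my bulges. The bias would be reversed, though: a freed bulge can remain in view and inflate a lifetime, whereas a freed rod goes to waste. The software would report a thin culture. A control could expose that loss, but I also need to keep cells to measure.

So it isn't ready. On ordinary glass, albumin with heat retains these smears badly, and a subsequent UV-C exposure converts the albumin into a workable adhesive. I can only suspect that quartz and this stainer behave similarly.

OADC gives me the necessary 0.5% albumin. After heating, I'll expose three uncovered smears for 10 minutes at about 3.5 mW/cm², alongside three shielded with dark paper, and machine-stain them together. If coded counts show more well-stained rods on the exposed slides, UV-C goes into the routine.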